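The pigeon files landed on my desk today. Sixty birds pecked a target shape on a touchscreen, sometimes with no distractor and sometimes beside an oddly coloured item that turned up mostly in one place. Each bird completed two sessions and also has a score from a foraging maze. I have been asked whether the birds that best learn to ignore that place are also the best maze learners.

The usual approach is to correlate maze score Y with suppression S, the rare-location minus frequent-location mean correct peck time. But a strongly distracted bird has more to suppress, so that correlation could come from distractibility alone. A few unusual birds could also make S look dependable.

First, I'll keep the no-distractor trials, because they give me capture C, the rare-location minus no-distractor time. I'll estimate reliability for S, C and Y from thousands of random within-condition splits, corrected with 2r/(1+r).

Next, I'll plot odd against even scores and session one against session two. Using minimum covariance determinant distances, I'll flag birds whose squared distance exceeds 13.8, a cutoff I'm fixing now. I'll report reliability with and without them, since their scores may be genuine.

S and C share the rare-location mean, whose noise would inflate their correlation. I'll therefore give each score its own half of those trials.

Then I'll report the raw and partial correlations, with intervals:

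r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Adjusting for a noisy C leaves some confounding. If feasible, I'd rather fit all three conditions and Y in a hierarchical model with correlated bird effects, applying the formula to every posterior draw.

Finally, I'll repeat the correlations without the flagged birds. I can credit learning only if the association survives both adjustment and exclusion. If adjustment removes it, I can't tell learning from distractibility. The expected correlation is capped at √(reliability of S × reliability of Y), so a null tells me little if reliability is near zero.

The evidence for all this comes mainly from one human task, so I need to see how strongly S and C correlate in these birds. Extra sessions might improve reliability, but that is unproven.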